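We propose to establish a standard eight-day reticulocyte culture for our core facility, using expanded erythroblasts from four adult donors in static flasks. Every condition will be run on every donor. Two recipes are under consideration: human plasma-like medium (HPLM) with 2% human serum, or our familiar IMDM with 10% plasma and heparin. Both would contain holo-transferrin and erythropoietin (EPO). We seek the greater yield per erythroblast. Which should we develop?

Reviewers often worry that donor variation will confound such a choice, but each of your donors serves as their own control.

I would look instead at the temptation to rank recipes by their richest additive. A generous supplement encourages the belief that the remaining ingredients no longer matter. Those ingredients still make up most of the cells' environment, however, and a supplement isn't guaranteed to correct what is unsuitable in them.

Your second recipe has five times as much blood-derived supplement, and so looks the safer one. Yet it is almost 90% IMDM. Adopting it would probably give every user of the facility about half the day 8 enucleation that their cells could reach, so reproducibly that nobody would question it.

I recommend the first. The basal medium can limit terminal erythroid differentiation, and 10% plasma doesn't lift that limit. Expect roughly 20–30% enucleation in IMDM, and upwards of 50% in HPLM, along with higher cell counts. The responsible components haven't been identified, and the support comes from one laboratory.

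Specify HPLM with 500 µg/mL holo-transferrin, 3 U/mL EPO and 2% human serum, and don't go below that serum level, since enucleation then declines. Refresh on days 3 and 6, and harvest on day 8. To confirm the choice, run IMDM alongside with those same supplements, density and feeds, and compare viable count times enucleated fraction per cell seeded.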